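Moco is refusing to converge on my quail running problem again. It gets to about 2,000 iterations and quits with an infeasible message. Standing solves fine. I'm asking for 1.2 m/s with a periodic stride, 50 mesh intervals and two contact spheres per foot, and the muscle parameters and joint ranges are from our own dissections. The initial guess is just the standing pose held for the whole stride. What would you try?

The standing guess is my main suspect, because it has no forward travel or swing phase. Track a rough running stride, then use that solution as your guess. Without kinematics, start at 0.2 m/s and increase gradually, reusing each solution.

- Check first that periodicity excludes forward translation, and that stride duration and speed bounds allow 1.2 m/s.
- Add strong, penalised reserve actuators. If that solves, see where they're recruited and check tendon slack lengths, passive forces and joint limits there.
- If it still fails with torques alone, soften and smooth the contact, making sure it's scaled for a quail.

Debug with 25 intervals and rigid tendons, then refine. The failed solution is also worth unsealing, since variables pinned at their bounds often reveal the culprit. If a joint angle is pinned, widen its limit and check against live quail kinematics, as dissected ranges may miss poses used in life.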